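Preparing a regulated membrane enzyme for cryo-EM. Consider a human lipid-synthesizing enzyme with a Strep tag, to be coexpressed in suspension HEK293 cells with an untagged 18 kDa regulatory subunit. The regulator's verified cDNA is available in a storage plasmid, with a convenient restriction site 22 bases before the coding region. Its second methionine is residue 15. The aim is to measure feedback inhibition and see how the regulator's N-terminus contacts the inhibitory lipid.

The convenient site should be passed over. Although many leaders do no harm, inherited bases can make a shortened regulator the main product, probably through downstream initiation. Such a protein may assemble and yield an excellent map while having lost its regulatory function. The evidence is narrow, but prevention costs little.

Amplify the gene with a forward primer consisting of a clamp, cloning site, Kozak element and the first codons. Preserve residue two, whose replacement can itself impair inhibition, and avoid N-terminal tags. In parallel, prepare a reference that begins at methionine 15. Sequence each construct from the promoter through the downstream junction.

The reference lacks 14 residues, or about 1.5 kDa at 0.11 kDa each. On a gel resolving this difference, the intended regulator should form one band above it. Investigate doublets or comigration by mass spectrometry, since the strongest band may be the wrong one.

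Before freezing grids, compare specific activities and lipid titrations of free enzyme and both complexes. If all three behave alike, examine the construct before calling regulation absent or the terminus flexible.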